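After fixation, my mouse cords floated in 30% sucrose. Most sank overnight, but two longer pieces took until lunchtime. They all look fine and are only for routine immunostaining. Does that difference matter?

No, that difference doesn't matter. Larger pieces often take longer to equilibrate, and attached meninges or a trapped bubble can keep one afloat for a few extra hours. They all sank, so you can embed and stain them together.

Blot off the surface sucrose, let them sit in OCT for 15 to 30 minutes so that it adheres well, and mark the rostral end on the mould. Freeze on dry ice and store them well wrapped at minus 80°C.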